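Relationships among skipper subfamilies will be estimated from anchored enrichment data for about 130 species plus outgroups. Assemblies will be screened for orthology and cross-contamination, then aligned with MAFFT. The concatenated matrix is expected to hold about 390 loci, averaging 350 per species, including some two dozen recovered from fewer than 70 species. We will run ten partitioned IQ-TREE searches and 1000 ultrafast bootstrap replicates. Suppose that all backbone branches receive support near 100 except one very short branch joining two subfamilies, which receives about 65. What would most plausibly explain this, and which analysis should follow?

The likeliest explanation is rapid successive divergence, leaving few informative substitutions and probably incomplete lineage sorting. We will follow up by estimating individual gene trees, collapsing poorly supported branches and running ASTRAL, alongside gene and site concordance factors. Missing data are an unlikely cause, since the matrix is roughly 90% occupied and the sparse loci make up only about 6% of the total. One leading resolution with two similarly frequent alternatives would fit lineage sorting, whereas markedly unequal alternatives would suggest introgression or model misspecification. If all three are about equally frequent and a polytomy cannot be rejected, we will report the relationship as unresolved.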